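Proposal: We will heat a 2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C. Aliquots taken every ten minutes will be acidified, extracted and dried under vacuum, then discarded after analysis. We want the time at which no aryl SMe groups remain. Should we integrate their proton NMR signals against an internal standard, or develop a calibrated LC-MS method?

Review: You are following a harsh reaction through the loss of one signal. Forcing conditions can alter more than their target, and a vanished signal cannot reveal what formed. This type of biaryl can even lose a sulfur and close to a dibenzothiophene, so anyone claiming the dithiol or disulfide would need a sulfur count.

That error requires a product assignment, however, and you make none. All three products lack SMe, while the starting material and any half-demethylated compound retain it. Ring closure may well occur without making your reading wrong.

Use NMR. Add the same amount of standard to equal aliquots, integrate all aryl SMe signals, and report the first time at which they are undetectable.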